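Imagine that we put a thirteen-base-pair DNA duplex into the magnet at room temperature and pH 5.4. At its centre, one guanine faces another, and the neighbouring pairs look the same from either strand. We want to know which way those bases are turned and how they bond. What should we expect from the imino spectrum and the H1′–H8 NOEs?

You may well see two upfield iminos and broad, weak cross-peaks. Resist concluding that both bases are anti and both iminos bonded. This is probably a Hoogsteen pair flipping between syn–anti and anti–syn, with one imino facing solvent. So look at linewidths first, then vary the temperature, well below melting, to seek sharper peaks and a strong syn NOE. If that fails, try N1-methylguanosine on one side and look for a downfield, syn C8. The methyl could create that geometry itself, so trust it only when the other iminos stay close to their unmodified positions.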